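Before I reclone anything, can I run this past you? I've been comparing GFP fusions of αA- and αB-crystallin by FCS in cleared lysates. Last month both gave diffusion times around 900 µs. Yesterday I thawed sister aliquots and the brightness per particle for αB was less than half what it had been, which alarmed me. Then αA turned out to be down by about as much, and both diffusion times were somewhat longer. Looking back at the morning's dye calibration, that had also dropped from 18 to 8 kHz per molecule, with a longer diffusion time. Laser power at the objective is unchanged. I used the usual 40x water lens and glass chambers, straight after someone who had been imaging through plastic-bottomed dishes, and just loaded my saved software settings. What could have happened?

My best bet is that the previous user moved the objective's correction collar to suit their dishes. Saved software settings won't restore a manual collar, and the resulting spherical aberration enlarges the focal volume, lowering brightness per molecule and lengthening diffusion times at the same laser power. Your dye fell by about the same factor as both proteins, so there is no reason to reclone.

Clean the lens, apply fresh water and put 10 to 20 nM of your calibration dye in the usual glass chamber. Set the collar to the glass thickness, about 0.17 mm for No. 1.5, and focus at your normal depth in the solution. Then adjust it in small steps to maximise counts per molecule. A return to about 18 kHz and the old diffusion time settles it.

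If the collar only gets you partway, realign the pinhole in x and y and confirm that it is at its usual diameter, about one Airy unit. Next, look for an immersion bubble or oil residue on the front lens, and try a fresh chamber seated flat, since a swapped stage insert can leave it tilted. If a fresh dye dilution still reads low after all that, ask the facility to image subresolution beads and check the objective and beam alignment.

Once the dye recovers, rerun both crystallins. You can check yesterday's data meanwhile by dividing each protein's diffusion time and brightness by that day's dye values. Ratios close to last month's suggest that the oligomers are unchanged, though I'd remeasure for publication because aberration distorts the fits. Only if the proteins remain off with a normal dye reading would I compare fresh and frozen lysate.

In future, optimise the collar at the start of each session and include a monomeric GFP lysate, which also gives you a brightness reference for estimating labelled subunits per particle.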